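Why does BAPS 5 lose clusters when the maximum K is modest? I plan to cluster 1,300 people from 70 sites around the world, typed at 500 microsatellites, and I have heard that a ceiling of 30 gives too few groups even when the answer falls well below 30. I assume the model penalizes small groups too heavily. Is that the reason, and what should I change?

The fault lies in the search. With data like yours, a modest ceiling can lose about half the clusters, although the model itself gives the missed partitions higher scores. That failure is known to depend on the starting partition. Why a higher ceiling helps is less settled. It probably captures small groups by dividing people more finely at the outset, but a longer, more varied search may also contribute.

First cluster your 70 sites as whole units, ten times at K = 30, and keep the highest log marginal likelihood (logML). Any grouping of sites is also a grouping of people. With the same people, loci and model, the default uniform prior, and a ceiling that allows that many clusters, a lower individual-level score therefore means the search has missed the optimum.

If your implementation accepts a starting partition, cluster individuals from the best site solution at K = 30. Otherwise, raise K into the high hundreds, going past 650 if necessary. Extra clusters will appear before the score recovers, so continue until logML matches or beats the site score.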